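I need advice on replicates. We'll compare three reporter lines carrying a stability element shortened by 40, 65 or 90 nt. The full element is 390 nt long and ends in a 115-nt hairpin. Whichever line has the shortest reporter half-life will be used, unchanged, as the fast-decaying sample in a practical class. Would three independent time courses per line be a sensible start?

All your cuts land within a fold, and what survives of a fold can hinder the rest of a molecule. A partly deleted protein region can likewise abolish function that complete deletion partly restores, possibly through misfolding. Your hairpin remnants may well disable a sound core, which would mislead anyone inferring that the deleted RNA was essential.

You, however, are choosing among these exact molecules. A transcript that decays quickly because of a remnant serves your class just as well, so deeper deletions couldn't change the ranking.

Go ahead with three time courses on separate days, running the lines side by side. Fit the half-lives and pick the line with consistently fastest decay.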